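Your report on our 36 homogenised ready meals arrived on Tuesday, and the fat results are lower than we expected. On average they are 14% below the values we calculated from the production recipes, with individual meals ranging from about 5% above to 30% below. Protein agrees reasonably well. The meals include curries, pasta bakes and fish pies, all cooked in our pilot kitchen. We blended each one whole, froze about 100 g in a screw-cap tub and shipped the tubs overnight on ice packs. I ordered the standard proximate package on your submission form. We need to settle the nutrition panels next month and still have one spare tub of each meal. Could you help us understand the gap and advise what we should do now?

The likeliest explanation is that the recipes overstate the fat in the finished meals, but incomplete extraction needs excluding before you set the panels. The protein agreement argues against simple dilution.

1. Fat may be drained, skimmed or left in pans, and your ingredients may be leaner than the database entries. Recalculate the worst meals using supplier specifications and actual cooked yields.
2. Solvent extraction without hydrolysis can miss fat bound in dairy and starchy foods. Check the method named on your report, or ask us to confirm it.
3. Fat can stick to the blender or separate in the tub, giving unrepresentative portions.

Keep the spares frozen, and send us six, covering four large gaps and two meals that agreed. Request duplicate total fat by acid hydrolysis, with each whole tub rehomogenised, alongside the original method if that differs.

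If only hydrolysis gives higher results, extraction was responsible and all 36 need retesting that way. If the original method also shifts, suspect subsampling. If the results hold, send three fresh, unblended packs each of a few affected meals, since the spares share any blending losses. If those agree too, use the analytical values.

Book the retest this week, and remember to update energy, saturates and carbohydrate by difference wherever fat changes.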